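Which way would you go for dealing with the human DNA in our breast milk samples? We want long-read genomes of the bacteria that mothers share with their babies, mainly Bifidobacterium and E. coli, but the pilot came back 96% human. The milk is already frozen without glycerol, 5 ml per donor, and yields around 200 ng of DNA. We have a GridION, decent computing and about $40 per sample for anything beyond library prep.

I'd culture the bacteria out and sequence isolates. Your 200 ng holds only about 8 ng of microbial DNA, probably much of it from staphylococci and streptococci, so even good depletion may leave your targets too thin to assemble.

Freezing without glycerol reduces viability, but both organisms can often still be recovered. Try five or six donors first. Thaw once, spin 2 ml at about 10,000 g for 10 minutes, and extract the remaining milk as a backup. Plate part of the pellet on TOS agar with 50 mg/l mupirocin, anaerobically at 37°C for 72 hours. Split the rest between anaerobic MRS broth with 0.05% cysteine and buffered peptone water to revive injured cells, then streak onto TOS mupirocin and MacConkey respectively.

Identify three to five colonies per target and rapid barcode them to about 50x. Batched culture should fit your $40. If you can get infant stool, do the same with it, since it's a much richer source for strain matching.

Where nothing grows, use adaptive sampling on the GridION to reject human reads. It needs no extra reagents and can give a few-fold enrichment if fragments are several kilobases long, though expect partial genomes. Avoid saponin and DNase depletion here, because freeze-damaged bacteria lose their DNA along with the human cells.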